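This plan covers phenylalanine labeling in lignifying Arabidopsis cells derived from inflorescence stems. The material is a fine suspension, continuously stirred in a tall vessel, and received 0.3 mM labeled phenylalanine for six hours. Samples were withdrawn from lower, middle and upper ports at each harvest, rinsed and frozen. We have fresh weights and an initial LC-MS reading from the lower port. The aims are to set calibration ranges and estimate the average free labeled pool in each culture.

Center a single calibration series on the lower-port reading and use it for samples from every port. Sampling height gives no reason to expect a different concentration in this vessel.

Height does matter when a cut stem draws labeled phenylalanine up its xylem. The lignifying base gets first access and appears to capture much of the supply, leaving some 20–30 times less free label in the tissue above. Our cells are continuously stirred, so they circulate through the same medium and none sits permanently upstream of the others. A lower range for the upper port is therefore unnecessary, as is restricting the analysis to the bottom samples.

We will quantify labeled and unlabeled phenylalanine in each extract, normalize to fresh weight, and dilute and rerun anything above the top standard. The three ports will be averaged as technical subsamples at each harvest, with independent cultures serving as biological replicates. We will report mean pool size and enrichment, calculated as labeled/(labeled + unlabeled), against time.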